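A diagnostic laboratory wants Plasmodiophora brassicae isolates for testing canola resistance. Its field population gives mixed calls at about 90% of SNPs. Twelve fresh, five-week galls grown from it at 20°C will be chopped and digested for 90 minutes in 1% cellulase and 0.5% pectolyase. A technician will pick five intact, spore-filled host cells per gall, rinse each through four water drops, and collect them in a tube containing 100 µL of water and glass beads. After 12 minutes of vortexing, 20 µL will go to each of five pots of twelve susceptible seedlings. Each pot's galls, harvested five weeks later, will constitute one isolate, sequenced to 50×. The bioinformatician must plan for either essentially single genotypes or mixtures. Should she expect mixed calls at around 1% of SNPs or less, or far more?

Mixed calls at about 90% of SNPs show that the starting population is highly diverse, so nearly pure isolates would require a bottleneck of about one genotype somewhere in the procedure.

Picking intact host cells could come close. The spores within a cell may descend from a single plasmodium, although this is not guaranteed, and four rinses should remove most loose spores. However, the five cells from a gall go into one tube and are broken open together. Each 20 µL portion then samples the same pooled suspension, so the five pots are replicate inoculations of that pool and do not correspond to individual cells. Even perfectly clonal cells would give a mixture if they differed from one another.

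Pooling would be harmless if each gall were itself clonal. A root exposed to a field population can be infected by many zoospores, however, and nothing here restricts a gall to one founder. Neighbouring cells may share a lineage, but digesting chopped tissue loses that spatial relationship. Some sets of five could match by chance or through dominance of one genotype, but this is unlikely to be the rule.

Passage through seedlings is also unlikely to restore purity. Each cell holds many spores, the hosts are susceptible, and galls from up to twelve plants are combined, so different lineages can persist even if individual plants receive few infections. Sequencing will not conceal them, since a genotype making up a fifth of a sample contributes about ten reads at 50×.

She should plan for mixtures, with mixed calls far above 1% in most isolates, plausibly at tens of percent of SNPs though generally below the field value. Confidence is high in that direction and lower in the magnitude. If single genotypes are needed, each picked cell should have its own tube and pot.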